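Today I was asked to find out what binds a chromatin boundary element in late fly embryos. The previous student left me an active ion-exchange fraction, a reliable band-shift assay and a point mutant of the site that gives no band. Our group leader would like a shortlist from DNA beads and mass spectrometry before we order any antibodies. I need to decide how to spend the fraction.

If I simply compare wild-type and mutant pull-downs, sticky proteins may swamp my factor, and some factor will land in the control. So I'll bind twice, with matched DNA loading and about an hour in the cold each time. Half the fraction gets mutant beads, then its supernatant gets fresh wild-type beads. The other half gets the reverse. Both are then precleared, and only the control loses the factor. I'll compare the second-round eluates. This approach is little tested, so I'll confirm that activity survives the first mutant beads and emerges only in the final wild-type eluate.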